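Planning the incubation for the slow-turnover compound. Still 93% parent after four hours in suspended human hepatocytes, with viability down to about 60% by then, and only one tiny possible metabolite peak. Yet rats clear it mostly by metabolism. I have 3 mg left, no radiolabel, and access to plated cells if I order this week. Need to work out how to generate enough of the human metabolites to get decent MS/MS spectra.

I'll order a long-lived human hepatocyte coculture, such as HepatoPac or HµREL, since my suspensions die before making enough metabolite. I'll dose at 10 µM, with DMSO at or below 0.1%, and sample at 0, 2, 4 and 7 days without changing the medium. That needs well under 1 mg, including stromal-only and cell-free controls. I'll also run vehicle blanks and a positive control.

I'll quench medium and cells with three volumes of acetonitrile, pool replicates, concentrate about tenfold and run targeted MS/MS. Rat samples can supply spectra for shared metabolites.

If coculture is unavailable, I'll use a hepatocyte relay, moving the supernatant onto fresh cells every four hours for five rounds. If signals stay weak, I'll screen recombinant enzymes and scale up whichever makes the same peaks.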